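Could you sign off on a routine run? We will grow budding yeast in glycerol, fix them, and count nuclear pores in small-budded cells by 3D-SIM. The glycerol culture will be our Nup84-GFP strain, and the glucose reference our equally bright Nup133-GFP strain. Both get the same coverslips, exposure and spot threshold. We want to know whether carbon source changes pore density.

Your two conditions are seen through different tagged proteins. Labels on the same structure needn't yield the same tally, and any gap between them gets credited to the treatment.

In fission yeast, pore counts depend reproducibly on the nucleoporin tagged, for unknown reasons. Equal brightness and a shared subcomplex, which your pair has, don't guarantee agreement. For budding yeast this is only a suspicion, but glycerol could seem to raise or lower density while doing neither.

Make one change first: split a single strain between the two media. In each independent experiment, divide the glycerol densities by the mean of the glucose culture imaged with them. If you want the second marker too, give it its own baseline by imaging both strains in glucose over several replicates, which should reveal any offset. Then compare the markers by their glycerol-to-glucose ratios.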